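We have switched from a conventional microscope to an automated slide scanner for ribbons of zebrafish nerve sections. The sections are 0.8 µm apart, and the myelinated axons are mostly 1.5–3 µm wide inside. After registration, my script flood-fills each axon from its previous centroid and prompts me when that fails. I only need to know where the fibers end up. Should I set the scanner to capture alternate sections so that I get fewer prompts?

Set it to capture every section, and trace them all. Whatever instrument takes the pictures, your script must land an old centroid inside a tiny, shifting profile. For interiors under about 4 µm, doubling the gap more than doubles the misses per step, even when tilt geometry looks safe. Expect roughly a third more prompts overall from alternate sections. That amount is uncertain for your script, so check it by running identical, representative fibers through one short ribbon both ways and comparing total prompts over the same distance.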